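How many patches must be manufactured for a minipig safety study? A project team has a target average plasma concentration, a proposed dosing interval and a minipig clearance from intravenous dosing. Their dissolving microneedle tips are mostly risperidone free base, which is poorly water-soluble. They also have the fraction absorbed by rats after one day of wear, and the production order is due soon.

At steady state, input equals elimination. For N patches of load L, dosing interval τ, clearance CL and average concentration C, this gives N = C × CL × τ / (F × L).

The order therefore scales inversely with the absorbed fraction F, which depends on tips detaching before removal. In living minipigs, such tips can take days to detach. Borrowing the rat value could leave the order more than twentyfold short, when the real remedy is longer wear.

Before ordering, compare 24 hours, 48 hours and longer in live minipigs. Inspect and assay used patches, and follow plasma from just before removal through the following weeks. Adopt the shortest tolerated wear giving vanished tips, a residue plateau and continuing exposure.

At that duration, F = CL × AUC / total loaded dose, where AUC is the area under the plasma curve. Drug missing from the patch only sets a ceiling on F. Calculate N across the animals' range, then multiply by animals and doses. Check τ too, because exposure may end much sooner than in rats.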